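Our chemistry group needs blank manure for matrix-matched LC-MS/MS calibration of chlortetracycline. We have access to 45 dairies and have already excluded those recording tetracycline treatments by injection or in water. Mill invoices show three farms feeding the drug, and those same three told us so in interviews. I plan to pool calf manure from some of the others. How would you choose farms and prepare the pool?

Some of those apparently clean farms may feed chlortetracycline too. Veterinarians supply premix directly, outside mill billing, and farmers often fail to mention it. You have at least three users and possibly about as many again, though that estimate is loose.

With consent, ask each candidate's veterinary clinics for prescriptions and sales. Follow every prescription to a mill order, a clinic purchase or neither, and drop farms with any purchase or reported use. Then screen the remaining manures individually and homogenize equal masses of the negatives, since one contaminated contribution could spoil your blank.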